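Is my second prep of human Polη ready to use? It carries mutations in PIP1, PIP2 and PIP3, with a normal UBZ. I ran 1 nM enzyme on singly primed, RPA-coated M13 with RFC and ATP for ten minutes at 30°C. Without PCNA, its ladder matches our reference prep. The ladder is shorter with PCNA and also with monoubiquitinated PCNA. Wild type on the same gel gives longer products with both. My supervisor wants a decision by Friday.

Yes, provided it repeats, because that is how a good triple PIP mutant behaves. Your no-PCNA lane shows normal catalysis, and the wild-type lanes show that the clamps were loaded.

People often expect this mutant to ignore PCNA and regain some activity through ubiquitin, then repurify when it does neither. But putting a clamp on the DNA seems to block the primer end. PIP1 and PIP3 normally get the enzyme past that barrier, and the UBZ stimulates only if some PIP box survives. Yours has none, so both clamps inhibit.

For your supervisor, pick a product length and calculate the signal above it divided by total lane signal. Divide the value for each clamp by the value without PCNA. Report ratios below one for the mutant and above one for wild type. Stimulation of the mutant would have suggested a mix-up or another polymerase.

The obstruction is inferred from limited gel evidence, and there is no established cutoff. Use replicates of verified preps for your range, and omit RFC once to test whether the drop requires loading.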